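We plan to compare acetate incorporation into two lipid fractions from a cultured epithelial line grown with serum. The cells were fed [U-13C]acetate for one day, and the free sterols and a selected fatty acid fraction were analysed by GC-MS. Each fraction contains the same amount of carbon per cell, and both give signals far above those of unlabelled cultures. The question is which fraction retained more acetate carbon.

Comparing enrichments misleads when one pool is much larger, because its unlabelled carbon dilutes the tracer, sometimes to natural background. Here the pools hold equal carbon and both signals are clear, so the ordinary comparison is valid and radiolabelling is unnecessary.

We will calculate each fraction's carbon-weighted 13C abundance, correct for derivatisation carbon, and subtract its unlabelled control value. The ratio of the two excesses equals the ratio of retained tracer carbon. We will report that ratio with a confidence interval across cultures and identify the more enriched fraction as having retained more.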